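It is easy to give bound metals all the credit when the enzyme SOD1 stops aggregating after copper and zinc are restored. Yet restoring them can also oxidise its cysteines, possibly causing the block. A treatment named for one change can make another, whose effects are then misattributed.

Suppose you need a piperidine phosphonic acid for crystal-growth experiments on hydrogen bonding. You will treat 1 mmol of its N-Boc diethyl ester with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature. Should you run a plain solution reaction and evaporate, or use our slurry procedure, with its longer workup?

This flask also holds a second susceptible group. As copper threatens cysteine, ethyl bromide from ester cleavage threatens the unmasked amine, even without base or heat. N-ethyl impurity could alter crystallisation, which you would attribute to the parent compound. Evaporation comes too late, so choose the slurry, treating these amounts as starting points.

1. Combine the substrate, 3-mercaptopropyl silica (3–4 mmol thiol) and triethylamine (6 mmol) in dry acetonitrile under nitrogen.
2. Add 5 mmol TMSBr at 0 °C, then stir at room temperature until deprotected, allowing 12–48 hours.
3. Filter, evaporate and stir in aqueous methanol for an hour. Wash the silica with aqueous methanol to recover product.
4. Remove salts by ion exchange, then check for N-ethylation by LC-MS and proton NMR.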